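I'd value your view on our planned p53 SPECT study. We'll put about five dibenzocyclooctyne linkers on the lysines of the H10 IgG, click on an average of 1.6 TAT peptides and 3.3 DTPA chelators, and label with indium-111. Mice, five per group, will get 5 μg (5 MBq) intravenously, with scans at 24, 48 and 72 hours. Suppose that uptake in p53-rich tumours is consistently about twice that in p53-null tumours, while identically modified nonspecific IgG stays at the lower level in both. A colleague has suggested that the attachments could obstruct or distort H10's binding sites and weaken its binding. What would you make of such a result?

The colleague's mechanism is reasonable. Lysine conjugation is largely random, and a linker near a binding loop, especially one carrying TAT or DTPA, could reduce affinity. However, an IgG has roughly 80 to 90 lysines, and only about five are modified here, since the peptides and chelators attach through those same linkers. Unless H10 has a particularly reactive lysine in its binding site, most molecules should keep at least one working arm.

The direction of the effect matters more. Damaged binding sites would make H10 behave more like the nonspecific IgG, shrinking the difference between tumours. To undermine the study, the damage would have to erase that contrast, and a consistent twofold difference would show that it had not. Partial loss of affinity remains possible, but it would mean that the tracer is performing below its potential.

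Another possibility is that the p53-rich tumours have leakier vessels or take up TAT conjugates more readily. That would need to double accumulation, and it should act equally on an IgG with the same attachments. The control stays at the lower level in both tumour types, so this explanation does not hold up.

The result would therefore be good evidence that the conjugate retains enough binding to give p53-dependent tumour accumulation in these models, above a nonspecific background of about half the signal in p53-rich tumours. The study can proceed as planned. Comparing the affinity of modified and unmodified H10 could show whether there is room to improve contrast, but this interpretation does not depend on it.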